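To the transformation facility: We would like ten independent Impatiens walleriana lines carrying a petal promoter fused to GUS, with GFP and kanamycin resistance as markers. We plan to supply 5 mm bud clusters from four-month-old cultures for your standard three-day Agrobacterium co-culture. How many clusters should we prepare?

Before choosing a number, consider that our standard timing comes from other material. A schedule suited to quick responders makes slow ones seem incapable. Some cancer lines, for instance, look resistant to an enzyme inhibitor on day six, when a fast line already responds, yet are highly sensitive by day twelve.

Your clusters are similarly slow, for unknown reasons. Three days yields very little, so you would prepare a huge batch for a handful of shoots.

Please book six days instead. We will hold ten clusters per dish at 24°C in darkness, on filter paper with only about 40 µL of inoculation medium and no agar, which restrains bacterial overgrowth. Expect GFP in roughly 30%. Since not all will give stable plants, 100 clusters is a reasonable first batch.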